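When does being in the right place prove what a molecule is? Biologists often count viral RNAs of 21 to 23 nucleotides as products of an antiviral defense. With the virus LCMV, other fragments, probably the ends of viral messages, stray into that range and swell the tally. An extra letter at one end gives them away.

Students of DNA replication meet something similar. They recognize copies that resumed past damage as a full-length band resisting certain cutting enzymes. Other copies sometimes resist too, though nobody knows why, and exaggerate the band. Each test admits more kinds of molecule than its user has in mind.

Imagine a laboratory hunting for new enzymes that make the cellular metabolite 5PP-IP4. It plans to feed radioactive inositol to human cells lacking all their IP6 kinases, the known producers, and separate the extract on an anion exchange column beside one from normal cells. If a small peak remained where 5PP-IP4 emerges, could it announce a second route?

Emergence time is this laboratory's size window, and cells contain many similar inositol phosphates that might fit through it. Counting them as 5PP-IP4 could launch a search for an enzyme that doesn't exist. Limited evidence indicates that a remnant is to be expected: removing these kinases can shrink the peak greatly, even in otherwise untreated cells, without erasing it. What stays may be a form of the related compound IP5, but that is unproven.

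Unlike the viral fragments, it has no known telltale mark, so a chemical test is needed. The laboratory should first collect fractions narrow enough to exclude a separate, earlier IP5 peak, which grows when the kinases go. It should then treat the remnant, and authentic 5PP-IP4 alongside, with DIPP, an enzyme that cleaves pyrophosphate groups. Real 5PP-IP4 should disappear, whereas an IP5 should stay. Until then, the remnant should be reported as unidentified.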